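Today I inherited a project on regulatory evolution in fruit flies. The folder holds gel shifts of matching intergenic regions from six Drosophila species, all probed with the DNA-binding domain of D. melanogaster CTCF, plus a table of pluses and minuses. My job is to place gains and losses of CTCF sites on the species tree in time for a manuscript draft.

Each loss I draw will rest on a minus, and these minuses came from the eleven zinc fingers alone. That fragment can overlook sequences the entire protein binds, so I could end up reporting evolutionary events that never happened. I know of no dependable miss rate to correct by, which means retesting.

I will purify full-length GST-CTCF from E. coli, where it can be made active, and confirm that the roughly 120 kDa fusion is intact. Starting at 0.2 µg per reaction, I will titrate it against every minus, with a known site, unrelated DNA and plain GST as controls.

A minus survives only if the probe never moves over a range that shifts the known site. If whole protein shifts it and the controls behave, it becomes a plus, whatever the old gel showed. Mutating the motif will settle any doubtful band.

Then I can annotate the tree. I will describe the changes as differences in the ability to bind melanogaster CTCF, since these gels cannot establish occupancy in each species.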